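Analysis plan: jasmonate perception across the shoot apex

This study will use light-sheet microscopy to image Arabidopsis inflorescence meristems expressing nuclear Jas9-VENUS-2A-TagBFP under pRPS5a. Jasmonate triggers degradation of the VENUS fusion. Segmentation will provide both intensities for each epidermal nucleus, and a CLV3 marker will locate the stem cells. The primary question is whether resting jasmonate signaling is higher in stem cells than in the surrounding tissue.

Every imaging session will include a degron-free line matched for promoter, fluorophores, linker and nuclear localization. The underlying cassette yields a depressed VENUS/TagBFP ratio at the meristem center despite joint translation of the two proteins. Testing the sensor against a flat profile could therefore mistake reporter behavior for jasmonate signaling.

The primary endpoint will be Q, the mean center/periphery ratio of sensor plants divided by that of control plants, using uncorrected values. We will bootstrap plants within each line. Higher stem-cell signaling will be concluded only if the confidence interval for Q is wholly below one.

For spatial display, control meristems will be normalized to their peripheral medians, registered by center and primordia, and averaged. Sensor ratios will be divided by this baseline at each position, and both maps will be shown. This adjustment is reasoned but unvalidated, and it presumes the same proportional bias in both lines.

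As a check, jasmonate treatment must lower the sensor ratio without changing the control. If the control is silenced, any central dip will be described without interpretation.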